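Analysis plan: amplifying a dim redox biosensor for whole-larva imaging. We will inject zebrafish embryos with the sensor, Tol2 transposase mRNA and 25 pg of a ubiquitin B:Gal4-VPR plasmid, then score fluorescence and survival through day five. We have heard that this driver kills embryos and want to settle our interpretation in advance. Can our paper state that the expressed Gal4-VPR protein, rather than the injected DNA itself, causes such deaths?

Yes. The deaths require expressed Gal4-VPR protein, and the plasmid causes no visible harm without transposase. With this promoter and Tol2, even 15 pg kills essentially every embryo by day five. Most survive when VPR is fused to QF's DNA-binding domain instead, with similar early activation. We can therefore also attribute the survival gap to the binding domain, although what makes the Gal4 version worse remains unexplained. Since imaging requires living larvae, we will build QF-VPR, put the sensor under QUAS, avoid very high doses and check each line's brightness.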